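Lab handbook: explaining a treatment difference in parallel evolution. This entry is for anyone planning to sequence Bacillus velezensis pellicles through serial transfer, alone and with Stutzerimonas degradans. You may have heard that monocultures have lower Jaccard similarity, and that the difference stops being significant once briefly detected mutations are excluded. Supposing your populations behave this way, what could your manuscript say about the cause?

Gene lists from a time series are assembled by merging the calls from successive samples, so a mutation seen once counts as much as one that stays. If its gene is hit in only one population, it enlarges the denominator of J = |A∩B| / |A∪B| and leaves the numerator unchanged. You can state that dilution as fact. Monocultures probably score lower because such genes form more of their lists, and that explanation needs support from your data.

1. Discard ancestral and synonymous variants and those under 5% cumulative frequency within a population. This clears background, although transients can still pass the cutoff.
2. Make one gene set from everything remaining and another from mutations detected at two or more time points. Retain fluctuating mutations, because persistence does not require fixation.
3. Calculate the treatment gap in mean J for each version. Permute labels among whole populations to test it, because pairs with a common member are not independent.
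4. Tabulate each population's share of transient-only genes and how many recur in other replicates, since dilution comes from the unshared ones. Compare these figures across treatment, depth and sequencing batch to expose technical patterns.
5. Repeat the comparison with high-frequency mutations first seen in the final sample restored, because they could not have appeared twice.
6. Report both gaps, since significance alone cannot identify a cause. If the gap approaches zero, write that it depended on transients, and that a larger unshared fraction in monocultures, if found, points to dilution. If it stays similar but loses significance, suspect lower precision in the smaller sets and do not claim equality. If it holds, write that transients are not the sole cause.
7. Attribute any remaining gap to the coculture setup as a whole, because mixed DNA and mapping to two genomes accompany the partner. Claim a difference in lasting parallelism only when the persistent sets support it.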